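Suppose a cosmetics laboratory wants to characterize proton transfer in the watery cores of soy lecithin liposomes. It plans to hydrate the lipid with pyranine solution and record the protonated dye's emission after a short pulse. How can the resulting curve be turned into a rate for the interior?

Remove external dye by gel filtration before recording. Both populations emit, so initially

I(t) ≈ A exp(−k_in t) + B exp(−k_out t).

Unfiltered, B dominates and hides the interior. Filtration leaves I(t) ≈ A exp(−k_in t), which you convolve with the instrument response and fit.

Substituting water's 9 ns⁻¹ is unsafe: in POPC vesicles holding 2 mM dye, the apparent rate is about half that. Whether bilayer or internal solution causes this is unresolved, and lecithin needs checking for the same slowing. Let k_in vary and report its fitted value.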